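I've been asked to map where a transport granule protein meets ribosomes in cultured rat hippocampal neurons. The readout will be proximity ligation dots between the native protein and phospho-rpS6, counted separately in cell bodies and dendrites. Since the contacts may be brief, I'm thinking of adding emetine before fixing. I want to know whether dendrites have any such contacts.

Empty dendrites after emetine would be hard to interpret. For one RNA-binding protein in HeLa cells, emetine or strong cycloheximide (200 µg/ml, one hour) reduces this signal, while mild cycloheximide (100 µg/ml, 15 minutes) leaves it intact. Neurons are an open question, so I'll count dots in untreated sister cultures and include a background control. Before calling any decline release, I'd need levels of both antibody targets and a sucrose gradient. I'll drop emetine and, if stabilization is necessary, use mild cycloheximide provided it matches the untreated counts.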